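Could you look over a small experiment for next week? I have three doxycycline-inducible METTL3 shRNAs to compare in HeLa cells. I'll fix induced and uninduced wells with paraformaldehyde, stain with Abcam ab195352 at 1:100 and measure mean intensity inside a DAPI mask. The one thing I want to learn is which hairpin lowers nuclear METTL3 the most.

Your antibody suits this job. Trouble with ab195352 comes when images are used to judge cytoplasmic METTL3, which it largely fails to stain in cultured cells. You are measuring only inside nuclei, where its signal is specific and comparable to that of Proteintech 15073-1-AP.

Stain all wells together, include a non-targeting hairpin with and without doxycycline, and keep the exposure fixed and below saturation. Subtract background, then divide each induced well's nuclear intensity by that of its uninduced partner. Go ahead with ab195352, and choose the hairpin with the lowest ratio across replicates.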